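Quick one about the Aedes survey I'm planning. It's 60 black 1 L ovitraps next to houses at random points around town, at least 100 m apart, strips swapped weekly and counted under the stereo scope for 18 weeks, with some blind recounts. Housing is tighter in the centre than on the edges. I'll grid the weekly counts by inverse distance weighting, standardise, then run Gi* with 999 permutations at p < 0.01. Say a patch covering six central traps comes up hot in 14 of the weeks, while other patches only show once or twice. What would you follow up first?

My first thought is whether tighter housing could manufacture a central patch by putting more traps there. That would matter if I were mapping the density of positive traps, but inverse distance weighting averages egg counts, so adding traps doesn't raise the surface. Closely spaced traps actually temper each other's extremes, while isolated ones spread theirs over large areas. Layout affects the patch's outline, but I can't see it producing high counts in the same place for 14 weeks.

I'm more wary of running Gi* on the grid. Neighbouring cells are calculated from the same traps, and permuting them as though they were independent makes the p-values far too small. Even spatially random counts would produce hot patches, which could well explain those appearing once or twice. But chance patches should wander, and even allowing for correlation between successive weeks, 14 of 18 against one or two elsewhere indicates persistently high counts.

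That leaves the possibility that one very productive trap is being smeared across its neighbours. With six traps inside the patch, each anchoring the surface at its own value, low counts at the other five would tend to break it up. I think a shared elevation is likelier, and the raw counts will settle that quickly.

I would follow up the central patch first, as a probably real, persistent focus of egg laying. I'd check that several of the six traps regularly exceed the town median, and rerun Gi* on the trap counts themselves for defensible p-values. Then I'd inspect premises within roughly 100 to 200 m, starting around the highest traps, for larvae and pupae in water storage, tyres, gutters and drains, and rear some eggs to confirm the species. The occasional patches can stay under routine monitoring.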